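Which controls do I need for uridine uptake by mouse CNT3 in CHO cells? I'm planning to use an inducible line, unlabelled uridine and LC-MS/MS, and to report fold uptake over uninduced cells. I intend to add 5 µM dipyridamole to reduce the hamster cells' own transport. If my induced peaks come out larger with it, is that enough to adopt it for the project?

Your fold uptake depends on uninduced cells, and dipyridamole can raise their signal. With human CNT3 in 293 cells, 5 µM lifts the control uridine reading disproportionately and halves the ratio. There, 50 nM NBMPR is the better choice, with no inhibitor nearly as good. That penalty isn't established for mouse CNT3 in CHO cells, so run induced and uninduced replicates together, with and without dipyridamole. If it raises controls proportionally more, beyond replicate scatter, leave it out and put NBMPR through the same check.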